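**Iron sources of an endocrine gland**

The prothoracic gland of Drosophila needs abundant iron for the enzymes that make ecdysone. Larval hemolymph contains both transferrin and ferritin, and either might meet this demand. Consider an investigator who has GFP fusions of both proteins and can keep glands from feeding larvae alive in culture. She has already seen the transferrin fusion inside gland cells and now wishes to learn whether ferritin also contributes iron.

Before repeating the imaging with ferritin, calculate:

label per iron atom = tags per carrier ÷ iron atoms per carrier

The value is near 1 for fly transferrin. For a mixed ferritin cage, with probably a few tags and as many as 4,500 atoms, it is near 0.001. A useful supply may thus escape both microscope and blot. GFP on the cage surface may also impede receptor binding. Which effect matters is unknown, so the sounder test is whether the carrier cures an iron shortage.

1. **Prepare responsive glands.** Everything depends on recipients that need iron and can still transport vesicles. Knock down AGBE specifically in the gland. Heme precursors then build up and glow red under ultraviolet light until usable iron arrives. Normal glands offer no such deficit.
2. **Vary the supply.** Bleed donors raised on iron-enriched food and on food containing an iron chelator.
3. **Culture.** Add each hemolymph to brain-ring gland complexes in Schneider's medium. Include medium alone as a baseline and fat body, which supplies transferrin, as a positive control. Begin with 24–48 hours and adjust from these controls. Tissue shape alters by the fourth day.
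4. **Score.** Require decreases in both red fluorescence and Alas transcript. Quantitative PCR reveals modest changes that images miss.
5. **Eliminate rivals.** Test ferric ammonium citrate and transferrin-1 knockdown hemolymph, confirming that fat body from those donors has lost its effect. Ferritin is the likely source when rescue depends on dietary iron, withstands transferrin removal, and is not duplicated by the salt.
6. **Check dependence on trafficking.** Cultured Evi5-deficient glands should stay starved. They can even accumulate tagged transferrin without benefiting, so brightness is a poor guide.
7. **Confirm with pure protein.** Inject second instars whose glands are iron-starved with loaded horse spleen ferritin, its heat-denatured equivalent, iron-free ferritin, free iron, or buffer. The first should best restore developmental timing.

These tests are indirect. They establish neither endocytosis nor uptake by healthy glands, and they leave room for unknown carriers or for injected ferritin acting elsewhere.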